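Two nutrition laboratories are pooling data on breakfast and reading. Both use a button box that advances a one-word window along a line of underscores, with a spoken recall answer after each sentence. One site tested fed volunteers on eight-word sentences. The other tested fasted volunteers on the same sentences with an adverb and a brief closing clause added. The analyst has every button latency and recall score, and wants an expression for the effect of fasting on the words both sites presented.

Begin with what produces a latency. Readers and items scale times roughly multiplicatively, so their contributions add on a log scale. The obvious model stops there, assuming that a word's time cannot depend on material still to come. Yet longer sentences can reduce times on unchanged words by about a quarter, despite harder recall. Every word therefore needs a term for total length:

log(RT) = a + bL + fF + ct + dLt + participant + item + error.

Here L is −0.5 for short and +0.5 for long, F codes fed and fasted likewise, and t is standardized trial.

At these sites L always equals F, so at the average trial the group difference estimates b + f, along with any site difference. Since b may be near ln(0.75), or −0.29, even a real slowing from fasting could appear as a speedup. The term b cancels when the groups share the same L. Hence the central requirement is to test fed and fasted volunteers at matched total length, within each site.

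To obtain b itself, hold breakfast constant and randomize length, ideally within participants as well. On shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), with supported random slopes. The codes differ by one, so the percentage change is 100 × (exp(b) − 1). Residualizing within participants sets everyone's mean to zero and would destroy a between-group b.

Other contributions need controlling too. Formerly final words lose wrap-up time and words after insertions gain a new neighbor, so refit without both. Practice and questioning shift pace by smaller amounts, so equalize trial counts, fillers and probe mix. A negative c is ambiguous, so fit a logistic mixed model to recall over trials: improvement suggests learning, and decline suggests disengagement.

The value −0.29 is only a starting guess from nonrandomized evidence, and it may not carry over to mixed-length lists. Whether the underscores cause it by advertising length is untested, and a display without them would check that.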